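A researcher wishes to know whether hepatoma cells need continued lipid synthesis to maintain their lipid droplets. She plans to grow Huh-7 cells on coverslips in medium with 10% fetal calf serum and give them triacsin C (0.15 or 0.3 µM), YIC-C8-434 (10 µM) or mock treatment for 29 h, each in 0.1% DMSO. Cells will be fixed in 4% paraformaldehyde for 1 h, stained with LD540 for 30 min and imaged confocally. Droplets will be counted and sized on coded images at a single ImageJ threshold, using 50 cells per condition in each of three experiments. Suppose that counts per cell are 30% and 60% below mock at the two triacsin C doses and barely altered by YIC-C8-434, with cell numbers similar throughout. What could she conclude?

Lipid droplets store triglycerides and cholesteryl esters, which are continually hydrolysed and rebuilt. Rebuilding either requires fatty acyl-CoA. Triacsin C inhibits long-chain acyl-CoA synthetases, restricting the formation of both lipids while breakdown continues. YIC-C8-434 inhibits ACAT, the enzyme that esterifies cholesterol, and leaves triglyceride synthesis running.

Could lipid from the 10% serum bypass the block? Serum fatty acids must also be converted to acyl-CoA before storage, so triacsin C restricts their use too. The serum therefore does not undermine the test, and synthesis here means building storage lipids from fatty acids of any origin.

The fall in counts is large and grows with dose. Similar cell numbers argue against gross toxicity, DMSO is matched, and coded images with one threshold make the comparison fair. Some droplets may have shrunk below detection without vanishing, but that still represents a loss of stored lipid from them.

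Provided the pattern holds across the three experiments, she can conclude that **Huh-7 cells need continued acyl-CoA-dependent lipid synthesis to maintain their normal number of droplets** over 29 h, even with serum present. Counts fall to 70% of mock at 0.15 µM triacsin C and to 40% at 0.3 µM. The lack of a comparable response to YIC-C8-434 suggests that triglyceride synthesis is the main requirement, with cholesterol esterification contributing little to droplet number under these conditions.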